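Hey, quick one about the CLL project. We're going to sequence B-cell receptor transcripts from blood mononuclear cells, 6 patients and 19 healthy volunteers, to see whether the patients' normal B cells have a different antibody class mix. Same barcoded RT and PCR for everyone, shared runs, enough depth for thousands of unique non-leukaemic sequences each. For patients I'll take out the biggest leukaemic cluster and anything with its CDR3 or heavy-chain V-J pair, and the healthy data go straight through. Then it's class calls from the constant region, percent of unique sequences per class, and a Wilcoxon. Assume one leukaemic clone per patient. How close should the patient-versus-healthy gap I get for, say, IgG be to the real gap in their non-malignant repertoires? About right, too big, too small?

A heavy chain gets its V and J segments during early B-cell development, and class switching later changes the constant region while keeping that rearrangement. Normal B cells are spread over roughly 300 possible V-J pairs, each generally appearing in several classes. Your filter will therefore remove the leukaemic clone and its variants, plus a thin slice of normal sequences sharing its pair. Unrelated CDR3 matches will be rare.

Since only patients lose that slice, I did wonder whether it could create a class difference, as V-J usage does vary somewhat between naive and switched cells. It would need to be both large and very unusual in class mix, though. A typical pair holds under 1% of a repertoire, and a common one perhaps several percent. As a rough, generous example, suppose you remove 5% of the normal sequences, and these are 30% IgG against 20% overall. The remainder is about 19.5% IgG, a shift of half a percentage point. Different patients will usually lose different pairs, too, so the shifts needn't point the same way.

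That is small beside ordinary variation between people. The chemistry and runs are shared, and thousands of unique sequences per person keep counting error to roughly a percentage point or less.

So your IgG gap should be about right, with no appreciable inflation or shrinkage from the filter. Its precision will mostly be set by having six patients.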